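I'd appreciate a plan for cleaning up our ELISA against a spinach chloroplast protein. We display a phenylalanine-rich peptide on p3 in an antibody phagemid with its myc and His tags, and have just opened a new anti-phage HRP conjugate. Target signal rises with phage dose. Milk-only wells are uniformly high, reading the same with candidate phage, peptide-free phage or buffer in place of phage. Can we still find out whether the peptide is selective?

You can, and I would start with the detection reagents. A short aromatic peptide on a long tagged linker can make phage stick to blocked wells. That shows up as background that depends on the candidate phage while control clones stay clean, and it warrants retesting the peptide on a three-alanine spacer. Your milk wells are just as high with buffer alone, and the candidate adds nothing to them. The fusion is therefore not producing this background, and you can keep your construct.

First, add substrate to blocked wells that have received neither phage nor conjugate. Color there points to the substrate or contaminated reagents. Next, titrate the new conjugate on phage-free wells using fresh milk and an alternative blocker, with thorough washing. Include the previous lot if any remains.

Choose conditions that give a low blank while still detecting a known positive phage. Then repeat the candidate and peptide-free dilution series at equal virion concentrations on target and blocker-only wells. Dose-dependent binding confined to the candidate on target supports selectivity.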